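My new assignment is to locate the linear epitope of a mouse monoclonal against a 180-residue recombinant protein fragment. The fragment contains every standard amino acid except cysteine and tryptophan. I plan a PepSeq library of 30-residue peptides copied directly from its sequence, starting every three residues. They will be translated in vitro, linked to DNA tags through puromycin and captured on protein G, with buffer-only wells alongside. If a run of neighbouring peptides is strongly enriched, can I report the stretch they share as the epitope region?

Before ordering, I should think about whether anything in this design could mislead me. The trouble I know of in this assay comes in substitution scans. Putting a single cysteine into a cysteine-free peptide can lower enrichment even outside the epitope, and someone who trusts that one score may call a false contact.

My peptides are unaltered pieces of a fragment with no cysteine. I am introducing none, and none will enter as the window slides along. That problem cannot arise, so I have no use here for flanking cysteine controls or thiol capping. The ordinary overlap analysis is right.

First, I will lay out the tiles so that they cover the whole fragment, including both ends. With a length of 30 and a step of three, that makes 51 peptides.

Second, I will run the antibody captures in triplicate with the buffer-only wells, which let me account for differences in tag abundance.

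Third, I will calculate Z scores, check that the replicates agree and plot the mean against each peptide's starting position.

Fourth, I will look for a continuous run of enriched tiles. Individual heights may vary, since probe quality, presentation and recovery contribute to enrichment. I will rely on the run as a whole and will not read much into one isolated peak or dip.

Fifth, I will find the residues common to the run. That stretch extends from the start of the last enriched tile to the end of the first. The three-residue step limits how finely I can place its edges, and the overlap does not tell me which side chains within it are contacts. I have only been asked for the location, so that is enough.

If the run is clear and reproducible, I will report its shared stretch as the region containing the linear epitope.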